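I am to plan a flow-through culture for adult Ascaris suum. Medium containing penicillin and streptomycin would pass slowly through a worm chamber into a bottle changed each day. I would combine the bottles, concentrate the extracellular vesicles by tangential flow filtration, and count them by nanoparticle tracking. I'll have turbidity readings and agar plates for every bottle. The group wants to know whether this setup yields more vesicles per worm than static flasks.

A quick yield figure would call every particle a worm vesicle, when some could be mycoplasma. They separate with vesicles, so I can't expect filtration to sort that out. They also rarely cloud medium or show up on ordinary plates. With only the planned records, I would have to write "mycoplasma status unknown." Nor could I subtract their contribution, since its size isn't established.

First I need to fix the medium. Penicillin has no wall to act on in these organisms, and streptomycin often fails. Ascaris cultures need ciprofloxacin, which blocks mycoplasma DNA replication, though that need has only been mentioned in passing.

I'll wash the worms for both setups in 0.9% saline at 37 °C, adding 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. That means four quarter-hour washes, then three hour-long ones, with new solution for each. It takes four hours, but I won't trim it, because nobody knows how much of the success depends on washing.

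Both setups then get RPMI-1640 with the four drugs at half the wash strength, at 37 °C and 5% CO2. I'll renew the flask medium and the feed reservoir daily. Everything stops after three days, ahead of the worms' decline on day four.

Next comes the check that matters most, especially as I haven't seen how this recipe performs under flow. Before combining anything, I'll test every daily bottle and flask harvest with a mycoplasma luminescence kit, run its controls, and plate the same samples. A positive harvest stays out and goes for PCR confirmation. I would then try the entire regimen on fresh worms and repeat the testing.

Valid negatives mean I carry on with the same regimen and daily checks. I'll order the drug and kit now, and calculate yields only from harvests that pass both tests.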